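# Spiking urine for odorant analysis after enzyme treatment

## Which odorants rise, and by how much?

Treating healthy adult urine with *Helix pomatia* glucuronidase/sulfatase (pH 5, 37 °C, 15 hours) typically raises methional and dimethyl trisulfide roughly ten- to fifteenfold over fresh urine, although neither has an obvious conjugation site. Using the same isotope-dilution spike per milliliter as for untreated urine would therefore usually leave them above a calibration ending at 5:1.

Related structures also behave differently. Skatole rises about threefold, whereas indole rises about 600-fold, as does guaiacol. Allow about tenfold for vanillin and, less certainly, twenty- to thirtyfold for β-damascenone, 4-ethylguaiacol and 4-vinylguaiacol.

## Does the rise measure excreted conjugates?

That isn't established for methional, dimethyl trisulfide or damascenone, whose precursors in urine are unknown. Bacterial growth contributes little. Aging alone appears to add little odor, but that rests on a single unquantified run. The sulfur compounds might form through side reactions during incubation or come from the enzyme preparation itself. Report these three as material released or formed by treatment.

## How do I prepare samples and choose spikes?

One workable method uses 50 mL of fresh urine untreated. For treatment, incubate 10 mL with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (over 100,000 glucuronidase units/mL). Then add labeled standards and dichloromethane (25 mL untreated, 10 mL treated) and stir for 30 minutes. Isolate by solvent-assisted flavor evaporation at 50 °C, and re-extract the untreated aqueous distillate with dichloromethane. Dry and concentrate to 100–200 µL for GC-MS. Calibrate analyte-to-standard ratios from 1:5 to 5:1.

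Before a series, quantify your targets in fresh, enzyme-treated and enzyme-free incubated aliquots of one urine, plus an enzyme-in-buffer blank. Keep spikes giving ratios within calibration; otherwise adjust and rerun. If only treated urine rises, no correction is needed. If enzyme-free urine rises, correct for it or shorten incubation. If the blank is high, subtract it or change enzyme.

The first thing to try, and the default if you cannot run this check, is a separate standard mixture for treated urine:

Spike = expected untreated concentration × urine aliquot volume × expected fold rise.

Treated concentrations per milliliter differ about two- to twentyfold between people, depending on the compound, so expect some reruns.

## When do these factors apply?

They are starting points for healthy adults under the conditions above. They aren't established for purified or recombinant glucuronidase, other incubation conditions or patients' urine, so set those spikes from your own pilot measurements. For fresh, untreated urine, keep the usual spike matched to its expected concentration.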